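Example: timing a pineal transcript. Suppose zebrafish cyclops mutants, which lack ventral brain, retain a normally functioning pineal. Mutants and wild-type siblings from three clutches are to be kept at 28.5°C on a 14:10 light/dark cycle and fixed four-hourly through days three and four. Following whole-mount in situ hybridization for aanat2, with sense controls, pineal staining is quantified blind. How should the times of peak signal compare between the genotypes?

The zebrafish pineal contains its own photoreceptors as well as its own clock, and these larvae remain on a light/dark cycle throughout sampling. Light can therefore reach the cells that express aanat2 without any relay through the ventral brain. This raises the possibility that the lighting could drive a daily change in the transcript directly, making a mutant look rhythmic even if its clock had failed.

For that to alter the comparison, the genotypes would have to differ in their pineal clocks or in their responses to light. Here the mutant pineal is taken to function normally, and both groups share the same lighting and temperature. Any direct effect of light should therefore shape both profiles alike. Sampling in constant darkness would be needed to demonstrate a self-sustaining oscillator, but the question is only when the signal peaks under a light/dark cycle, and this design measures that.

The missing ventral brain gives no reason to expect a shift either. In mammals, the pineal depends on timing signals from the suprachiasmatic nucleus of the hypothalamus. In zebrafish, light detection, timekeeping and aanat2 transcription all take place within the pineal photoreceptor cells, and the rhythm is already running by day three.

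In both genotypes, staining should be weak during the day, rise around the onset of darkness, peak during the night and fall again in the morning. The pattern should repeat on days three and four and across the three clutches, while sense controls remain essentially blank. With samples four hours apart, a broad peak may occasionally be assigned to neighbouring time points, but there should be no consistent lead or lag.

**Mutants and wild-type siblings should peak at the same time of night, within the four-hour resolution of the sampling.**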